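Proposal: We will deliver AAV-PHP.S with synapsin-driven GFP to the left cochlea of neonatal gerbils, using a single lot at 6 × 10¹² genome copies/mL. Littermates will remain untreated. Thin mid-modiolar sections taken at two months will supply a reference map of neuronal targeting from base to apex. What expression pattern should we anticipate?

Review: Variation between virus preparations would be the standard objection, but you use one lot. My concern is that the map equates a marker with a cell type. Exclusivity established among one set of cells often fails among another. When rat fat stromal cells are reprogrammed into myelin-forming cells, for instance, several accepted myelin-lineage markers are already present before conversion.

Here the marker is promoter activity and the bystanders are inner hair cells. Your sections sample so few that targeting could appear cleaner than it is.

Anticipate GFP in roughly four-fifths of both surviving neurons and inner hair cells, although the latter lack synapsin. To measure this, substitute 220 µm sections perpendicular to the modiolus, one per turn, containing the hair cell row and its ganglion. Counterstain with calretinin and parvalbumin, and give each type's positive and total densities alongside those of the untreated littermates.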